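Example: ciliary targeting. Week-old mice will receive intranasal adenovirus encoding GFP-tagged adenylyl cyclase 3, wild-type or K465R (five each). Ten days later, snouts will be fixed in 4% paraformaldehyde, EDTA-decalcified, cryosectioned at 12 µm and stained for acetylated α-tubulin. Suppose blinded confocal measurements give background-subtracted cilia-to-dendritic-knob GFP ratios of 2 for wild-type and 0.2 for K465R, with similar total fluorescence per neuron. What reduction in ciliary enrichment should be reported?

Your comparison is a ratio of ratios, so what matters is whether anything besides targeting affects the two constructs differently. Fixation and decalcification can dim GFP, and processing can strip fragile cilia. However, both constructs carry the same fluorophore on the same multipass membrane protein, which paraformaldehyde crosslinks in place. Uniform dimming cancels within each neuron, and preferential loss from cilia cancels between groups. To create your result, processing would have to remove about 90% more of the ciliary signal, proportionally, for the mutant while sparing its knobs. That is implausible for a single lysine-to-arginine change, especially as you read GFP directly and have no antibody epitope to mask.

A difference that would not cancel is the mutant shortening or eliminating the cilia themselves. It would need to be a severe defect to explain a tenfold change, and it is unlikely in neurons that retain their own adenylyl cyclase 3. Your acetylated tubulin stain lets you check the ciliary layer and place the measurement regions independently of GFP. Similar total fluorescence also argues against poor expression or overloaded trafficking in one group.

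Background and blur do not cancel perfectly either, because light spilling from a bright knob matters more when the cilia are dim. That would tend to raise the mutant's 0.2 and slightly understate the effect. It limits precision and any claim of complete exclusion, but it would not manufacture the difference.

I would report a 90% reduction in ciliary enrichment, or tenfold, since 1 − 0.2/2 = 0.9. You could write, "K465R reduced the cilia-to-knob GFP ratio from 2.0 to 0.2, with similar total fluorescence per neuron." Keep the claim tied to enrichment, because accumulation in the knob can contribute to that ratio as well as loss from the cilia.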